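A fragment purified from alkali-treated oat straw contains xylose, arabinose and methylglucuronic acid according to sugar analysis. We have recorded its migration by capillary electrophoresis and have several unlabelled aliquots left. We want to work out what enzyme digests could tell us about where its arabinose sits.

A peak shifts upon cleavage, and cleavage requires both a suitable linkage and access. Arabinose or glucuronic acid on the adjoining xylose can deny GH62 access, despite generous enzyme and time, while GH51 still cuts. An unmoved GH62 peak is therefore ambiguous, and linkage alone cannot predict it.

It follows that you should digest one aliquot with each enzyme and compare both with untreated material. Two shifts suggest isolated arabinose, whereas a shift only with GH51 suggests a decorated neighbour. Reports vary, so verify this premise using known isolated and crowded standards.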